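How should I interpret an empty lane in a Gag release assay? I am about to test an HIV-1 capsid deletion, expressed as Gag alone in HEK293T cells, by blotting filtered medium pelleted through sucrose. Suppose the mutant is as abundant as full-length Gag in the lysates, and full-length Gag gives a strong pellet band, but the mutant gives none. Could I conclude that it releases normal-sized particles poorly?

Yes, that conclusion would be sound. The reading that needs extra care is a positive band from an unexamined mutant. Gag lacking the capsid N-terminal domain, for instance, turns up in the pellet although sections of its HEK293T producer cells show dense patches and no recognizable particles. That is why claims of successful assembly need electron microscopy.

In your scenario there is no band to overinterpret. Normal-sized particles would pass through the filter and sediment, just as those in your full-length control do. That control shows that recovery and detection worked, while the lysate shows that the mutant is made and that your antibody recognizes it. If the mutant were releasing normal particles efficiently, you would see it in the pellet lane.

Process equal volumes of medium side by side, load equal shares of the pellets, and show the lysate and pellet blots together. You do not need imaging for this claim. With that pattern, go ahead and report that the mutant is well expressed but releases normal-sized particles poorly in HEK293T cells.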